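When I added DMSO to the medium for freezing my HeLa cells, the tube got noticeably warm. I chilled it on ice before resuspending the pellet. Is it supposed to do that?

Yes, that's normal. DMSO releases heat when it mixes with water, and you can easily feel it at the usual 10%. Chilling the medium before it touched the pellet was the right move, because DMSO is harder on cells when warm.

Next time, you can add the DMSO slowly to cold medium before you start trypsinizing, so it's chilled by the time the pellet is ready. Once the cells are resuspended, aim to start freezing within about 10 to 15 minutes.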